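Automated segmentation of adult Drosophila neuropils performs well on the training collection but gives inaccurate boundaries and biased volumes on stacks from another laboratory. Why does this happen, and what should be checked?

The likeliest cause is domain shift: the model has learned your laboratory's staining, optics and specimen preparation along with the anatomy. Check these, starting with the metadata because it takes only minutes.

1. Confirm voxel size, axis order and bit depth, then resample to the training resolution. A constant percentage error across neuropils suggests miscalibration.
2. Compare the stain and intensity profiles. Different markers, poor nc82 penetration or signal loss with depth all shift boundaries. Errors that worsen in deep or dim regions call for attenuation correction and intensity normalisation.
3. Compare objectives and mounting media. Refractive index mismatch distorts the z axis, so inspect orthogonal views and correct axial scaling.
4. Ask about fixation, clearing, sex and age. Dehydration and DPX mounting shrink tissue substantially, so accurate outlines can still give different volumes.
5. Compare annotation conventions. Consistent disagreement at particular borders suggests different anatomical definitions.

To separate these, manually label about five external brains and compare Dice scores, surface distances and signed volume errors for each neuropil. If manual volumes show the same shift, suspect calibration or the specimens. If only automated volumes do, fine-tune on five to ten corrected stacks with intensity and blur augmentation, and test on separate brains.

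Failing that, register to JRC2018 and correct the transferred labels by hand. Measure volumes in native space, and keep biological comparisons within each laboratory.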